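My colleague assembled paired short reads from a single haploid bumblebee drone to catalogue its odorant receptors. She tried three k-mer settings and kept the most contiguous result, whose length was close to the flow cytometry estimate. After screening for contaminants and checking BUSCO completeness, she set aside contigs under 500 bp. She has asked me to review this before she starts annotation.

Her procedure is sound, and annotation can begin. Short-read assemblies need extra suspicion when they come from diploids with around 1% heterozygosity or more. In those genomes, differences between alleles can break the graph into redundant pieces, making the total much too long even as real sequence goes missing. One then maps the reads back to look for depressed depth and heterozygosity.

This drone is haploid. Each locus has one allele, so there is no second version to assemble separately. Ranking her assemblies by how well they recover heterozygosity would accomplish nothing, because the expected value is essentially zero. Contiguity, completeness, and agreement with an independent size estimate are appropriate grounds for her choice.

She should mask repeats, predict genes using transcript and protein evidence, and search with known bee receptors. Those genes often sit in tandem arrays, so the usual manual curation applies, especially at contig ends. She should also search the short contigs she set aside before reporting any receptor as absent.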